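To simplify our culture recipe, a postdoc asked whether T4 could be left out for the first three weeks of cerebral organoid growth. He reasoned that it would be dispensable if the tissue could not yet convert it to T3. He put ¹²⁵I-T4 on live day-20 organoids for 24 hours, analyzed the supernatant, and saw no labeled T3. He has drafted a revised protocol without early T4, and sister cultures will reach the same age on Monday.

Keep T4 in the recipe until deiodinase-2 has been assayed in sonicates of Monday's organoids. While precursors dominate, an active enzyme can leave no trace of T3 in the supernatant. The cells might be keeping the hormone they produce. That idea remains untested, but if it is right, the revision would remove their local supply.

1. Wash several pools and sonicate them in chilled phosphate buffer with EDTA and sucrose.
2. Begin with 50–100 µg protein per tube, 20 mM dithiothreitol, 1–2 nM T4, and outer-ring tracer purified that morning.
3. Supply 10 nM unlabeled T3 so that deiodinase-3 is less able to erase the signal.
4. Warm to 37°C for 1–3 hours, including tubes without tissue and tubes with 100 nM T4.
5. Extract each tube's full contents with two volumes of cold methanol and resolve the labeled products.

Roughly equal gains in labeled T3 and iodide, suppressed by the excess T4, would indicate deiodinase-2 and remove his reason for dropping the supplement. They would establish that the tissue can convert T4, although not how much it converts while alive.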